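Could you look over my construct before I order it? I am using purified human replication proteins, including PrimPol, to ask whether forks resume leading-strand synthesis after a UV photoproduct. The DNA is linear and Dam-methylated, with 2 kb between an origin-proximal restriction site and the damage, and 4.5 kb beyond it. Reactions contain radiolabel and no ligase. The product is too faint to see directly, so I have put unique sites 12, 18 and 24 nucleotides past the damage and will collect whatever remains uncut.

All three of your sites sit within 24 nucleotides of the photoproduct. Lagging-strand daughters can survive digestion that close, so your uncut material could overstate restart.

Move the sites to about 20, 50 and 85 nucleotides, each for a different duplex-specific enzyme. After replication, trim at the origin-proximal site and electroelute full-length DNA from a native gel. Give aliquots DpnI plus the nearest enzyme, the nearest two, or all three. Separate each natively, then in a denaturing second dimension.

Within the resistant band, look for a 2 kb stalled strand and a restart strand of 4.5 kb minus the gap. Fragments of a few hundred nucleotides betray lagging-strand daughters. Adopt the narrowest window that clears those while keeping both long strands. A distant diagnostic cut cannot replace this, since the contaminants are duplex there too. Both long strands should vanish without damage or without an essential initiation factor.

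The spacing comes from qualitative yeast evidence. PrimPol may restart closer, so watch for restart strands disappearing as you widen the window. Whatever you recover is a lower bound.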